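A durable signal can move, so finding it somewhere says little about how it arrived. That links two things I've been reading.

In worms, a secreted fluorescent antibody fragment binds receptors on the cell surface and then rides inside with them. Much of the glow probably comes from that internal store, so reading brightness as surface receptor gives an overestimate.

In citrus, shoots grafted onto infected roots can have PCR-positive stems while their leaves stay negative. Bacteria probably keep arriving from below, and PCR counts dead ones too, so an apparently resistant shoot gets scored as susceptible.

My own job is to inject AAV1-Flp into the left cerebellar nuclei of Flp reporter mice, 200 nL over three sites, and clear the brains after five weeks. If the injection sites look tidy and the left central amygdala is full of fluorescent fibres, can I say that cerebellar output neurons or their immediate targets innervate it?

I too would be trusting a lasting mark after weeks in which its cause could travel. The reporter, like the worm's label, stores history. The virus, like the bacteria, may pass into adjoining tissue. Any neurons it infects there would add their axons to my map and inflate the cerebellum's reach.

With AAV1-Cre, parabrachial neurons can be infected despite tidy sites, probably via the superior cerebellar peduncle, and they project to the amygdala. For Flp this is only a suspicion, but the capsid is the same, so I couldn't yet assign those fibres. I'll use smaller, dorsal injections and a GFP-tagged recombinase with a red reporter. Then I'll search the whole left parabrachial nucleus for nuclei as bright as the core, and drop substantially infected brains. Any direct projection I claim will need retrograde confirmation from the amygdala.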